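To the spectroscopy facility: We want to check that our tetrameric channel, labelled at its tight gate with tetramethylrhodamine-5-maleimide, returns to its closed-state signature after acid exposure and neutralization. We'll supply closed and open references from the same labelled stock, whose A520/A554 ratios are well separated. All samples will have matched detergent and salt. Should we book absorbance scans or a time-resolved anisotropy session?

Dyes on short attachments in a crowded bundle can be misleading about distance, because stacking requires alignment as well as closeness. An opening gate can even strengthen the 520 nm dimer band, probably by giving the dyes room to turn. That causes an error, however, only when you translate the band's direction into movement. You are asking whether a sample matches a known reference, and the answer is the same whichever state stacks more.

Book the absorbance scans. Measure both references and the neutralized sample, subtract the buffer baselines, and compare A520/A554. A return to the closed reference's value is the recovery you are looking for.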